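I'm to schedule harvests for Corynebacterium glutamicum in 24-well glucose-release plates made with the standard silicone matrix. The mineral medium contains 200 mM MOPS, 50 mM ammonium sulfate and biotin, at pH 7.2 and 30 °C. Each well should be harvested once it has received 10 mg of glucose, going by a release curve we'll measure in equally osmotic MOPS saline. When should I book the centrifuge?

Acidification is the obvious worry, but that much MOPS should cope with so little sugar. I'm less comfortable setting my clock in one liquid and running the experiment in another. A substitute reproduces only the properties someone thought to match, and anything omitted may act on a dispenser immersed in it.

My saline omits ammonium. In standard 96-well plates, ammonium roughly halves measurable glucose delivery, levelling off above about 20 mM, possibly because ammonia reacts with glucose inside the silicone. I'll have 100 mM over the same matrix, so I suspect I'd harvest at nearer 5 mg than 10, though this format needs checking.

The booking can wait for a cell-free run in our complete medium at 30 °C. I'll assay three separate wells per time point, weigh for evaporation, and continue past twice the time that the saline curve suggests. Then I'll fit the linear stretch as mass = rate × time + intercept, and book for (10 mg − intercept) divided by that rate.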